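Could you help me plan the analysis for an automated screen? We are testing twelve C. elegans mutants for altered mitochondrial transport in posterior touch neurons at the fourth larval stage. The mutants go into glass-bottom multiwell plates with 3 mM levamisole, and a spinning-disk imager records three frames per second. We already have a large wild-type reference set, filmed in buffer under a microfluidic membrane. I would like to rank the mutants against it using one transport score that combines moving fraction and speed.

The most important change is to collect wild-type controls under exactly the conditions used for the mutants. In these neurons, 3 mM levamisole roughly doubles the moving fraction and cuts anterograde speed by about a quarter. Against your existing reference, a mutant with normal transport could look like a hit. Drop the combined score too, because opposing shifts can cancel.

1. Calibrate with stage-matched wild type on one microscope. Use the membrane alone, levamisole in wells, and the membrane plus levamisole, with equal pressure in both membrane groups. Start with about 15 animals each. The expected effects rest on limited evidence, and this will show their size in your hands.

2. Standardize the stretch of axon and the recording time. Score movement as at least 0.6 μm over five frames. Verify in every condition that stationary organelles wobble less than this and that small, dim movers are detected equally well.

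3. Compute each animal's moving fraction as movers over total mitochondria. Compute flux per hour per 100 μm as 100 times the movers, divided by the product of hours and micrometers observed. Keep anterograde and retrograde values apart for both flux and speed.

4. Test the fractions by analysis of variance with corrected pairwise comparisons. If membrane plus drug resembles the wells, the drug accounts for the gap. If it resembles the membrane alone, investigate the mounting. Flux varies more, so set its sample size from this pilot's variance.

5. Run the screen with wild type on every plate, matching dose and time in the drug. Stagger additions so that the last wells have not soaked longest. Rank each measure separately, and leave the old reference out of those comparisons.

Finally, retest promising mutants beside wild type in the drug-free device, remembering that restrained worms may still differ from crawling ones.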